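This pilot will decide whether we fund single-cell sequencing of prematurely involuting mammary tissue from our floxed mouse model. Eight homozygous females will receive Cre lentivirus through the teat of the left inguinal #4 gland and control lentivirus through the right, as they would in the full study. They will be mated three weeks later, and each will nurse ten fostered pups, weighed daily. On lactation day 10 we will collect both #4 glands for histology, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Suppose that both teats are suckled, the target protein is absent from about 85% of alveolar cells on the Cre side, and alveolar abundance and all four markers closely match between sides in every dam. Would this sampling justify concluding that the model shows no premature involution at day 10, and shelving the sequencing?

Your main danger with a negative result would be too little deletion, so I would start there. With about 85% of alveolar cells lacking the protein, the remaining 15% would need nearly seven times their usual output to maintain β-casein if the deleted cells had shut down. Even that would not conceal pSTAT3 or cleaved caspase-3 in the majority on sections.

Could affected cells have died earlier and been replaced by cells that escaped Cre? That would leave a gland dominated by cells retaining the protein, or one with fewer alveoli. You have measured loss of the protein itself at collection, and abundance is preserved, so deleted cells make up roughly 85% of a normal complement. Extensive replacement does not fit. Rapid clearance could make caspase staining miss some death, but it would not also explain preserved structure, pSTAT5 and β-casein.

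The pup weights tell you little, since one gland supplies roughly a tenth of the milk and the others can compensate. Your conclusion rests on the injected tissue, however, so that dilution does not matter. Milk stasis could trigger involution locally, but both teats are suckled. A systemic effect might make the sides match, but it would have to drive the control gland into involution to the same degree in every dam, and two involuting glands would be evident on the histology you are already collecting. Nothing you describe suggests it.

That leaves rare responders and differences between models. Zero affected dams out of eight remains compatible, at 95% confidence, with a frequency up to about 30%, whereas a phenotype affecting half of them would be missed only once in 256 pilots. You cannot exclude an occasional case, but that is a poor basis for sequencing a few glands. Neighbouring intact cells might support the deleted ones, and complete deletion or a later day might behave differently, but your full study would use this same delivery and mosaicism.

Yes, I would conclude with good confidence that this model, as you will use it, shows no appreciable premature involution at day 10, and I would shelve the sequencing.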